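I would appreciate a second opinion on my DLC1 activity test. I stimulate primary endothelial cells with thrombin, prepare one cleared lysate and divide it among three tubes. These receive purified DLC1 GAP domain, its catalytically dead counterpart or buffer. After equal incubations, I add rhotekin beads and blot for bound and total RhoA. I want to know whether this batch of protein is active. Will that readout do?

Yes, use the pull-down. It can miss DLC1 activity in intact endothelial cells, where inhibition may be confined to the basal membrane. You add the enzyme after lysis, so it acts on the same mixed pool that you measure.

Calculate bound RhoA over total RhoA for each tube and compare with buffer across independent lysates. Keep incubations short enough that the buffer sample retains a clear signal, since RhoA-GTP also decays without added enzyme. A reproducible drop with only the wild-type protein shows that your batch is active.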